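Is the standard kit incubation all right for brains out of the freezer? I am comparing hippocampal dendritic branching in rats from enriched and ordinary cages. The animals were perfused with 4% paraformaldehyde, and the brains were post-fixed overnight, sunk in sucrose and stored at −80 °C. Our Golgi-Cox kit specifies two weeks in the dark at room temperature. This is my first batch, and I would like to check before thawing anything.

Yes, start with the room-temperature incubation as written.

There is a kind of frozen sample for which I would answer differently, namely post-mortem human brain frozen without any fixative. Once thawed, it breaks itself down in warm staining solution, leaving few neurons and spines to see. The remedy there is roughly a month of impregnation in ice water, at some cost in visible dendritic length.

Your rats were perfused with paraformaldehyde and the brains were post-fixed, so the enzymes responsible were inactivated before anything went into the freezer. You have no comparable decay to hold back. Chilling has no demonstrated advantage for such material, and slower filling could leave out the outer branches you want to measure.

Keep the jars dark, change the solution when the kit says to, and process both housing groups together. Try one spare block first, because prior fixation can itself alter Golgi-Cox quality, and follow any guidance the manufacturer gives for fixed samples. If the dendrites fill to naturally tapering tips, carry on with the rest.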